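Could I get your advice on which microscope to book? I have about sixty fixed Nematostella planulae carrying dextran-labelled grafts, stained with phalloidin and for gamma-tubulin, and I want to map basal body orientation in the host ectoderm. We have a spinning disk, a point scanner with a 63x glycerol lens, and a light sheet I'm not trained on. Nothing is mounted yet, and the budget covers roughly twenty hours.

Book the point scanner with the 63x glycerol lens. You need fine detail at the surface, and that lens matches a glycerol mount well. Light sheet training would eat your budget, probably for poorer resolution.

- Mount in about 80% glycerol with antifade, stepping up gradually, under a number 1.5 coverslip with spacers that hold the larvae without flattening them. Roll each graft boundary upward, and image within a few days because phalloidin fades.
- Prescreen on an ordinary fluorescence microscope, noting graft position and the oral end.
- Start with 70 to 80 nm pixels, 0.3 micron steps and one Airy unit, covering the top 5 to 8 microns. Take an overview too, so angles can be referred to the body axis.
- Add a quick, coarse phalloidin stack deep enough for side views of the graft. Before mapping, flag grafts that protrude, form rosettes or are ringed by elongated cells. Poor integration can itself reorient host cells, though this is uncertain in Nematostella, so analyse these separately and compare them with flush grafts.
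- Allow two hours for a pilot, fifteen for imaging and three spare. That gives fifteen minutes per larva, so interleave controls and do the best mounts first.

Mount only five initially and check that you can actually read a direction. Gamma-tubulin may give just a dot, and you need a resolvable asymmetry, such as a basal foot signal offset from the actin around the cilium. If there isn't one, add a rootlet or second basal body marker to the unmounted larvae.

The spinning disk becomes the better choice if it has a 60x or 100x high-aperture lens and resolves that same asymmetry, since it will be much faster.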